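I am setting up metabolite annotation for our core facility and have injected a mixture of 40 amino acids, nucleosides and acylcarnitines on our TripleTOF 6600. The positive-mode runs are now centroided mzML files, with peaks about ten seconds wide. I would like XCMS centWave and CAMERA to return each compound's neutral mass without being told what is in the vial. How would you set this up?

Switch off centWave's prefilter first, using `prefilter = c(0, 0)`. Its default demands three scans reaching 100, which many TripleTOF adducts and fragments never achieve. You could find almost every [M+H]+ and still lack many masses, because CAMERA needs a second related ion.

Write down each standard's co-eluting companions from the raw spectra, and raise thresholds only as far as those remain detected. Use `groupFWHM`, loosening or skipping `groupCorr` if it splits true partners. Intensity scales vary with centroiding software, so also run the default once and compare correct masses.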